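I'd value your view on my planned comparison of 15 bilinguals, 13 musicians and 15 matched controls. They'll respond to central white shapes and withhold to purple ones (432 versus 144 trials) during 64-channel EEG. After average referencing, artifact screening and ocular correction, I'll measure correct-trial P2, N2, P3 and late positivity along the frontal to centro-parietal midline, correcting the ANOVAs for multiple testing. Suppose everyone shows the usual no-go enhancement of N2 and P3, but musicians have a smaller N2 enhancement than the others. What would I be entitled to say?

Your midline restriction could miss a lateralised effect, but to create this result, musicians' N2 would have to shift substantially sideways. With central stimuli and a component that normally peaks at the frontocentral midline, that is unlikely, and your 64-channel maps will show whether it happened.

Your no-go trials also differ from go trials in colour, rarity and the absence of a movement. Everyone gets the same contrast, but those contributions cancel between groups only if the groups respond to them equally. Musicians could plausibly differ in their response to rare events or in motor preparation, so the subtraction cannot isolate inhibition. The unequal trial counts matter less: they inflate noisy no-go peaks, but should do so similarly across groups with similar trial retention, and mean amplitudes avoid that bias.

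The other issue is overlap with P2. A larger no-go positivity just beforehand could lift the N2 by a microvolt or two, roughly the size of a plausible group effect. You already measure P2, so examine it alongside the separate go and no-go waveforms. Overlap would change the explanation while leaving the recorded difference real.

Provided the group-by-condition interaction and follow-up contrasts survive correction, you can say that these musicians showed a smaller midline no-go minus go N2 effect than bilinguals and controls, while all groups showed the usual N2 and P3 enhancements. That is consistent with different early processing of no-go signals. It would not by itself establish better or more efficient inhibition, or that musical training caused the difference.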